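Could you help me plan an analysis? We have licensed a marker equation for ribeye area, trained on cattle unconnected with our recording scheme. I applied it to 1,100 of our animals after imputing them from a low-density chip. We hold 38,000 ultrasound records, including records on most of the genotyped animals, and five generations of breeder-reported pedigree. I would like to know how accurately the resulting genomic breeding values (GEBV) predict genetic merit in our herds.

Above all, let the GEBV have its own estimated residual variance. A sum of marker effects is fully heritable in theory, but imputation and parentage errors can pull its estimated heritability down to about 0.4. Fixing the residual at zero counts that noise as genetic.

First fit GEBV = mean + animal + residual with the pedigree relationship matrix. If heritability is clearly below one, check parentage, sample identity and imputation.

Then use bivariate REML to fit it alongside ribeye area = fixed effects + animal + residual, including ungenotyped relatives. Estimate an unstructured genetic matrix, both residual variances and, because animals have both observations, the residual covariance. Start the GEBV residual at 5% or more of its variance.

Accuracy is cov(a,g)/√[var(a) × var(g)], where a and g are the additive effects for ribeye area and GEBV. Report it with GEBV heritability and both standard errors.

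Theory suggests that a zero residual costs about 30% of the estimate at a heritability of 0.5. A constrained refit will show the actual effect in your data.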